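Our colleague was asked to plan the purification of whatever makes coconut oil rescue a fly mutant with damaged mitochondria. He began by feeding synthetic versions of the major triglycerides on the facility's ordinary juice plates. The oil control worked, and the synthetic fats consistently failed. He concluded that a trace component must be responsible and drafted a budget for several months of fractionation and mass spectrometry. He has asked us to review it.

The budget depends on having excluded the major fats, and that exclusion is premature. Ordinary juice plates often contain nipagin, an antifungal with mitochondrial toxicity. Combined with a mildly harmful synthetic preparation, it may conceal the entire benefit while whole oil still rescues. Consistent replicates would simply repeat the error, and purified fractions could suffer from it too.

He should list the additives in both paste and agar. If nipagin appears, he should pour fresh plates with and without it and repeat the unsupplemented, synthetic and oil diets with identical dosing. Healthy larvae need the same diets, because even a small survival loss would suggest toxicity. Five plates of 25 newly hatched larvae per condition is a reasonable start, with microbial growth recorded.

On each medium, he should subtract unsupplemented survival from supplemented survival. The difference between those benefits estimates masking, and variation among plates gives its uncertainty.

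This concern rests on one mutant, but checking costs little. If a fat rescues without nipagin, he should compare it with the oil to see how much remains for fractionation to explain.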